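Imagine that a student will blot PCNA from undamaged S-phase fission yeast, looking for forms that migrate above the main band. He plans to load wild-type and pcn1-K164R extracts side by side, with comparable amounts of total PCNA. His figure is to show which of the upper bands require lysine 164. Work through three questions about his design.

**1. When does comparing these two strains give a misleading answer?**

It does so when a replication phenotype is read as the effect of Rad18-dependent ubiquitylation. Undamaged K164R cells have slower bulk replication and less Polε on their DNA, and neither follows from deleting the Rad18 ligase. Laboratories have reached differing results here, so anyone making that inference should check the phenotype alongside rad18Δ and the double mutant, looking for a shared defect that does not add up.

**2. Does that difficulty affect this figure?**

No, because he is asking whether a band needs lysine 164. The substitution removes that attachment site, whatever the reason for the strain's replication defects. A ligase deletion would answer a different question, since it leaves the lysine available for other modifications, including SUMO.

**3. How should he proceed?**

He should keep his two strains, collect both in S phase and confirm comparable loading from the unmodified PCNA band. He should then mark every upper band that is present in wild type and absent from K164R as dependent on lysine 164.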